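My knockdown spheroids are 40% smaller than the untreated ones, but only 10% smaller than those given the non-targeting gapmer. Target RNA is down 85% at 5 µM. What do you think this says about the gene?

So far, it suggests the gene has little effect on spheroid size under these conditions. If untreated is 100, your knockdown is 60 and the non-targeting control is about 67, so most of the shrinkage happens without targeting the gene. The relevant effect is the 10%, which could be within experimental variation.

There are three explanations worth considering, likeliest first:

- Both gapmers may slow growth at 5 µM, as phosphorothioate oligos can. A lower dose may preserve knockdown and uncover a specific effect.
- Your control may have its own sequence-dependent toxicity, making you underestimate the gene's contribution. A second control of matching length and chemistry would expose that.
- The gene may matter, but the protein is long-lived or the remaining 15% of RNA is enough. Check protein, if it is coding, and follow growth for longer.

I'd next run 0.3, 1, 2.5 and 5 µM, assuming free uptake, with two independent targeting gapmers, two controls and untreated spheroids. Use six to eight spheroids per condition, image every two to three days, and measure RNA at each dose. Choose the lowest dose giving roughly 70 to 80% knockdown while the controls grow normally, then repeat that in three independent experiments.

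Add an ATP or cell death readout, because smaller spheroids can simply be more compact. Also check what your size measurement represents, since 10% less diameter is about 27% less volume, which would be more interesting. If you dose at seeding, try treating established spheroids too, to separate aggregation from growth.

If both targeting gapmers reduce growth against clean controls, in step with knockdown, you have good evidence that the gene contributes. If neither does despite protein loss, it is probably not limiting growth in this model. If you can't separate knockdown from toxicity, switch to CRISPRi or inducible shRNA.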